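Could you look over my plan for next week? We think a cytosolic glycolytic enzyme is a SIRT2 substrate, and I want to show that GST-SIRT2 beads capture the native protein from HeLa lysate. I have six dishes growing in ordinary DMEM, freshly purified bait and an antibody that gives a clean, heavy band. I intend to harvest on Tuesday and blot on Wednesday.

Start on Monday by giving three dishes 10 mM nicotinamide and three vehicle, then harvest 24 hours later. Otherwise, cellular sirtuins may already have removed the acyl group your bait recognizes. Your heavy band cannot reveal that loss, and inhibitor added at lysis cannot reverse it.

Check viability, then run both lysates on GST-SIRT2 and GST alone without added NAD⁺, comparing each bound band with its own input. Evidence for pretreatment is limited, so let this comparison tell you whether it helps. Increased capture would justify a direct deacylation assay.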